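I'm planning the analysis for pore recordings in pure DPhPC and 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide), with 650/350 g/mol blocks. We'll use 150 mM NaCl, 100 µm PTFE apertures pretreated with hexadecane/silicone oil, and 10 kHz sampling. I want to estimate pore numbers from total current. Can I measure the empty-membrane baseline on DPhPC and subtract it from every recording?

Best answer: You're assuming that two materials will behave alike because they get the same preparation. But a recipe can sit comfortably within one material's working range and outside the other's. In cell reprogramming, a medium and chemical cocktail also used for fibroblasts give few dopamine neurons from glial progenitors, which do far better in a simpler medium.

Your shared recipe is the aperture coating. If it seals the blend less well, subtracting a lipid baseline leaves some leak in the hybrid's signal. You would count that as extra pores, and might decide that polymer promotes insertion.

There's a specific reason to expect this. Your hybrid reportedly leaks when the pretreatment includes silicone oil, although it seals with hexadecane alone and DPhPC works either way. The report gives neither a magnitude nor a mechanism, so there's no correction factor to borrow.

Switch both groups to 4% v/v hexadecane in pentane, starting with silicone-free chambers and films, and allow two minutes for evaporation. Let each membrane settle for five to ten minutes. Before adding pores, measure its own leak as G = [I(V) − I(0)]/V, aiming below 0.1 nS, and confirm by capacitance that it isn't an oil plug. Subtract that membrane's baseline from its own recording.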